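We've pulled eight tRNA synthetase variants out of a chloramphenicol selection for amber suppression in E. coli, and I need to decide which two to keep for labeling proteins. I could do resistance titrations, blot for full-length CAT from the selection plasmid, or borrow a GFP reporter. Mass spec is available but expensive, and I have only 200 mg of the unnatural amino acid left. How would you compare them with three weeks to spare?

Borrow the GFP reporter, ideally His-tagged superfolder GFP with an amber codon at a permissive site such as 150, and save mass spec for the finalists. Fluorescence tracks protein yield, whereas chloramphenicol survival can need very little suppression and CAT blots are hard to quantify. Check that the plasmid origins and markers are compatible and that the right tRNA is present.

In week one, sequence all eight to remove duplicates and transform them with the reporter into your intended expression strain. Grow three colonies each in 200 µL cultures, with and without 1 mM amino acid, alongside wild-type GFP and a no-synthetase control. Induce at mid-log, read fluorescence and OD600 after overnight expression, and rank by both yield and dependence on the amino acid.

In week two, retest the best four at 0, 0.1, 0.3 and 1 mM, since similar variants often separate at low concentrations. Then purify GFP from 25 mL cultures of the top two or three. Assuming a molecular weight near 250, 1 mM costs 25 mg per 100 mL, so all of this should take under 30 mg. Aliquot and freeze a small stock, keeping the rest dry.

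In week three, get intact masses on those samples and try your labeling reaction, preferably on your real target too. Book the instrument now. Keep the two with the best yield of correctly substituted protein. Moderate background without the amino acid needn't disqualify a strong variant, because misincorporation often falls when the proper substrate is present. If the expected mass is too close to that of a natural substitution, use a peptide digest.

If the reporter doesn't arrive within a few days, run liquid chloramphenicol titrations from 0 to about 200 µg/mL, with and without amino acid, and take the best three straight into your target protein.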